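Does an enzyme that cuts highly methylated pectin fastest really prefer methylation? Commercial pectins also differ in chain length, and shorter ones are often cut faster, although that link is only a correlation. A fragmented product could fake the preference. Whenever test materials differ in two ways, one can collect the credit for the other.

Users of our sound booths should bear this in mind with plans like the following.

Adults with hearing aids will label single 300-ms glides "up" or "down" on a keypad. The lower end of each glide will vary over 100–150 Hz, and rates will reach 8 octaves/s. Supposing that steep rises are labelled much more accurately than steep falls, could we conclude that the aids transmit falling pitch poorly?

Direction corresponds to methylation, and overall height to chain length, since steep glides extend far above shallow ones. Listeners tend to answer "up" to anything high, and roving doesn't stop them. We would suspect the same of hearing-aid users, in which case rises gain and falls lose even with a faultless aid.

Plot accuracy against base frequency and rate for each direction. Opposite slopes against base, or falls worsening with steepness, point to answers based on height. Before blaming the device, use an odd-one-out task. Present a reference, then a duplicate and a reversed version in shuffled order, all over identical frequencies, and ask which differed. Pilot the rates, and if you add implanted children, prepare for thresholds near 2.5 octaves/s, loose lapse limits and a criterion of d′ = 0.77.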